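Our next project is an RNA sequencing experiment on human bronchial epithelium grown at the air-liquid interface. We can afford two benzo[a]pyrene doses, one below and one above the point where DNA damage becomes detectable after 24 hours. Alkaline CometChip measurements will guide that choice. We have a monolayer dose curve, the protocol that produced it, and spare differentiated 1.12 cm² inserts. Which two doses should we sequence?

The lowest detectable dose depends on how the signal arises. Cells activate benzo[a]pyrene, its metabolites bind DNA, and repair enzymes cut out the adducts. The comet assay sees the resulting gaps, which close quickly unless hydroxyurea (HU) and cytarabine (AraC) stall their filling.

Detection therefore depends on treated tail DNA minus control tail DNA, and the inhibitors affect both. Too little inhibition lets gaps close, while too much raises the control and crowds out the response. For unknown reasons, differentiated tissue reaches that excess sooner than monolayers. Copying the customary 1 mM HU/10 µM AraC could thus make a damaging dose look inactive. Settle the inhibitors first.

1. Center a pilot on 0.25 mM HU/2.5 µM AraC. Cover 0, 0.125, 0.25, 0.5 and 1 mM HU at a fixed 100:1 molar ratio to AraC, in basal medium for all 24 hours.
2. Rinse away mucus and apply vehicle or 0.57 µg/cm² benzo[a]pyrene in buffered saline with 0.5% DMSO. Since surface dose equals concentration × volume/area, your inserts need 85 µL of 7.5 µg/mL.
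3. Scrape and digest in 0.025% trypsin with 0.75 mg/mL collagenase for 10 minutes at 37°C. Add trypsin inhibitor, disperse, dilute and promptly load 40 µm microwells.
4. Run the alkaline assay and take each insert's median percent tail DNA. Select a nontoxic pair giving a clear response with controls around 20%, at most 30%.
5. Test roughly 0.04–1.14 µg/cm² with and without that pair, giving each arm its own vehicle control.
6. Confirm CYP1A1 induction, and check barrier resistance and apical lactate dehydrogenase, especially at the top dose.

Sequence noncytotoxic doses on either side of the detection boundary, using inhibitor-free inserts. Plausible candidates are 0.23 and 0.57 µg/cm², but that expectation rests on one laboratory's work and needs your curve to confirm it. Monolayers respond at lower doses and would mislead you.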